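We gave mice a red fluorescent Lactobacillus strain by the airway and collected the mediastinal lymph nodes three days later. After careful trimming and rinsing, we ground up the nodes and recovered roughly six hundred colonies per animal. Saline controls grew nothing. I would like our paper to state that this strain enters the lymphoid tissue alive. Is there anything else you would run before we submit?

A dissected node carries its capsule and bits of lymphatic vessel, and bacteria stranded there can produce hundreds of colonies even after rinsing. Your six hundred therefore leaves entry unresolved. Collect untrimmed day-three nodes from additional mice, cut sections throughout their depth, and label B220 and CD3. Tile whole sections at about 40× and tally every intact bacterium as outside the node, capsular or subcapsular, in a B-cell zone, or in a T-cell zone. Alongside positive plates, bacteria in either zone support live entry. Exclusively peripheral bacteria demonstrate only drainage.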